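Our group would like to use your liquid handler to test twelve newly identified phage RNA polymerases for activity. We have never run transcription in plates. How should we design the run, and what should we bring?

I'd start with one 96-well endpoint screen, read with an RNA-selective dye such as Qubit RNA reagent.

1. Bring enzymes at known concentrations, linear templates carrying each predicted promoter, T7 with its template, buffers, NTPs, DNase, dye and seals. Allow 30% extra for dead volume.
2. Run triplicate 20 µL reactions with about 100 nM enzyme, 20 nM template, 2 mM each NTP, 15 mM magnesium, 40 mM Tris pH 8, 2 mM spermidine and 5 mM DTT. Run a second set with 40 mM MES pH 6.5 replacing Tris, since some phage polymerases peak there and look weak in standard buffer.
3. Include T7, no-enzyme and no-template controls, scattering replicates.
4. Rehearse with 50% glycerol, since enzyme stocks pipette poorly.
5. Seal, incubate for two hours at 37 °C (30 °C for phages from cool habitats), DNase-treat, dilute into the same dye buffer and read.

Confirm hits on a denaturing gel. Retest negatives with other promoters and temperatures, since a wrong promoter looks like a dead enzyme.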